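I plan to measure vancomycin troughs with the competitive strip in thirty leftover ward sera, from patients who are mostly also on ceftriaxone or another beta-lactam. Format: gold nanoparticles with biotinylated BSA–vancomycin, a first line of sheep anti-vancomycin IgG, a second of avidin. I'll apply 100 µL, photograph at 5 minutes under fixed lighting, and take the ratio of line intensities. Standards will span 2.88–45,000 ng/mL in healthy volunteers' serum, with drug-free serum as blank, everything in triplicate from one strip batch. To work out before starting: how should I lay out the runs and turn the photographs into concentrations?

Free vancomycin competes with the gold conjugate for the antibody line. As concentration rises, that line fades and more particles reach the avidin line, so the antibody-to-avidin ratio falls along a sigmoid against log concentration.

Could the other antibiotics compete too? They would need to resemble vancomycin at the antibody's binding site. Ceftriaxone and other beta-lactams are structurally unrelated, so meaningful binding is implausible even at therapeutic levels. Teicoplanin is related, but is normally given instead of vancomycin. These sera can be read against the planned standards.

Prepare seven fivefold standards: 45,000, 9,000, 1,800, 360, 72, 14.4 and 2.88 ng/mL. In triplicate, these plus the blank take 24 strips, and the patients take 90, making 114 before repeats. Run three rounds, each containing one full curve and every patient in random order. Stagger applications by 30–60 seconds so that each photograph falls at exactly five minutes, with exposure, focus and white balance locked.

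Measure both lines in the green channel using identical boxes, subtract adjacent membrane background, and calculate the ratio. Fit a four-parameter logistic curve for each round, checking that standards in the working range back-calculate within about 20%.

Expect troughs of roughly 5,000–20,000 ng/mL. If a reading falls where the curve flattens, dilute that sample in drug-free serum and rerun it. Interpolate each strip, multiply by any dilution factor, divide by 1,000, and report the triplicate mean and CV, with concentration in mg/L.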